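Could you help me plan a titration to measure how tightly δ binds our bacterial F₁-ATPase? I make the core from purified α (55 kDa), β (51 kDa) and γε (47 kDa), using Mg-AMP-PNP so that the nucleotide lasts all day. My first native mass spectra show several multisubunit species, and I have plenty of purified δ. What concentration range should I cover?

Your core was made in AMP-PNP, so it may offer δ nothing to bind. This analogue can leave F₁ at α₂β₂γε even where ADP and ATPγS support full assembly, and δ appears to bind only complete rings. A flat titration could then be mistaken for weak affinity.

Settle this before choosing concentrations:

1. Mark 153, 259 and 365 kDa, the masses of γε with one, two and three αβ pairs. Allow for charge states and ε loss.
2. Incubate α, β and γε at 3:3:1 for an hour at 4 °C with 2 mM MgCl₂. Give parallel tubes 2 mM ATP, ADP, ATPγS or AMP-PNP, and leave one without nucleotide.
3. Measure gently, keeping nucleotide and magnesium in the ammonium acetate. A missing 365 kDa species counts only if ATP yields it at identical settings.
4. Titrate δ broadly in a condition that gives 365 kDa, trying ADP or ATPγS first, then narrow the range around half-saturation.

Findings with AMP-PNP differ between laboratories, so check your own core, and confirm any absence by size-exclusion chromatography.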